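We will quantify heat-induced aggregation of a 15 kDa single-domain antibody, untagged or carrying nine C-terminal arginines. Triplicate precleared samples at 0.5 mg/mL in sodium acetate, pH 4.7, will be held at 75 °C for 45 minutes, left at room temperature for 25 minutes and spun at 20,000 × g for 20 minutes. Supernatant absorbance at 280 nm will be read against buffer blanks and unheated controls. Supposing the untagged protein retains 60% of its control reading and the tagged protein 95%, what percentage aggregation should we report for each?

A spin-and-read assay suits proteins that, once unfolded, grow into large particles, as many do near their isoelectric point. It relies on aggregates sedimenting, because protein remaining in the supernatant absorbs at 280 nm whether it is monomeric or not.

The tagged antibody may lack that property. Nine arginines add substantial positive charge to a small domain probably already cationic at pH 4.7. In acetate without added salt, repulsion can arrest aggregation at oligomers or short fibrils that will not pellet at 20,000 × g in 20 minutes. The tag could equally permit genuine refolding during cooling, which single-domain antibodies often achieve. Both outcomes could give 95% recovery, and soluble aggregates comprising about a third of the tagged sample would erase its apparent advantage.

The tag's own absorbance is not a concern, since arginine contributes essentially nothing at 280 nm and each construct has its own control.

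The results should be reported as 40% sedimentable protein for the untagged antibody and 5% for the tagged one. These are lower bounds on total aggregation, which cannot be determined from these readings. That requires measuring monomer recovery against unheated controls by size-exclusion chromatography, with enough salt to limit column binding, ideally alongside dynamic light scattering in the original buffer.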